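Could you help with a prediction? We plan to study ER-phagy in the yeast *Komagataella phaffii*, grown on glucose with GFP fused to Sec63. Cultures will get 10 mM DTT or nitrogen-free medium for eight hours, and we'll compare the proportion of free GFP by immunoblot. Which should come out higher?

Notice that your reporter has to work inside the very cells you are stressing. Harsh conditions can weaken a signal while leaving its subject unchanged. When budding yeast run out of glucose, for example, some lose green reporter fluorescence, probably through acidification, and falsely appear to have turned a promoter down.

Your vulnerable step is GFP release by vacuolar proteases, which DTT inhibits in budding yeast. I suspect that starvation will come out higher, though I can't vouch for your species.

A weaker DTT band could thus conceal equal or greater ER-phagy. Check by imaging GFP inside marked vacuoles at the same time point, against untreated cells, confirming by electron microscopy because pH affects fluorescence. Avoid autophagosome counts, as DTT bypasses autophagosomes in budding yeast. If DTT delivers more but cleaves less, rank by delivery.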